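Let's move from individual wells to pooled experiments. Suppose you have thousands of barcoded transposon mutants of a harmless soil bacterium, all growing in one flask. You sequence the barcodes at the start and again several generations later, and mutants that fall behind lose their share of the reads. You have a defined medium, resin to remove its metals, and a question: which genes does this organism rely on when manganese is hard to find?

Your most consequential decision is what goes into the flask. You might restore every metal except manganese, to change only one variable. But a mere 1 µM iron can rescue a manganese-sensitive mutant. Its barcode then holds steady, and deeper sequencing cannot recover a defect that never occurred.

So restore magnesium and calcium, and leave out manganese, iron and zinc. Preculture the pool in that base, then split it five ways: no addition, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three. Sample at the split and before growth plateaus. For each mutant, divide its fold expansion by that of neutral barcodes. You want values below one in the base that recover with manganese. Keep those that recover with iron too.

Have you proved manganese specificity? You haven't, because three metals were missing. Test each candidate alone, asking whether calprotectin produces the defect while a variant unable to bind manganese does not.

Masking has been demonstrated only narrowly, so let your iron flask tell you whether it happens here.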